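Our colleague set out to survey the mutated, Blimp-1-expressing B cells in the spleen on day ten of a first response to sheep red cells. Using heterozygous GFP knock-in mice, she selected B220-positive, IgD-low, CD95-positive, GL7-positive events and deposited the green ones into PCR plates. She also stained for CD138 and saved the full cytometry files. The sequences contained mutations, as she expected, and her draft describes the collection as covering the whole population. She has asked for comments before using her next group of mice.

The sequences support the cells she kept, but they cannot show that the collection is complete. GL7 appears to fall as germinal center cells increase Blimp-1, so her gate favors early stages and omits mutated cells with bright GFP and little GL7.

She should first reopen the saved files and remove the GL7 requirement, retaining the B220, IgD and CD95 gates. On a plot of GL7 against GFP, wild-type germinal center cells should set the detection threshold. The positive signal usually spans about 1.5 to 2 logs, and CD138, found mainly on brighter cells, helps divide it into dim and bright. She can then count how many bright cells her gate omitted.

The next sort should take three fractions: dim cells with GL7, bright cells with GL7, and bright cells with little or none. The essential decision concerns cells lacking GL7. Bright ones should be kept, whereas dim ones should be discarded because they are mostly germline. Merely deleting the GL7 gate would mix the two.

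Conventional B220-intermediate, CD138-positive plasma cells should also stay out, since few are mutated this early. Index sorting will let her refine that border using B220, CD95 and CD138 together. A blanket CD138 exclusion would lose late germinal center cells, and light or dark zone gates would also lose wanted cells. Direct PCR remains sensible because bright cells grow poorly on feeders.

Finally, she should sequence a few cells from every fraction, rejected ones included, as the evidence for this scheme is modest, especially for GL7-negative dim cells. Follicular cells will supply the error background, and GFP-negative germinal center cells the mutated reference. For in-frame, stop-free sequences, she should divide germline mismatches by bases assessed and multiply by 100, counting only positions with quality of at least 30. A fraction qualifies when most of its cells exceed background. Other tissues, reporters, antigens, and later or recall responses would need fresh checks.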